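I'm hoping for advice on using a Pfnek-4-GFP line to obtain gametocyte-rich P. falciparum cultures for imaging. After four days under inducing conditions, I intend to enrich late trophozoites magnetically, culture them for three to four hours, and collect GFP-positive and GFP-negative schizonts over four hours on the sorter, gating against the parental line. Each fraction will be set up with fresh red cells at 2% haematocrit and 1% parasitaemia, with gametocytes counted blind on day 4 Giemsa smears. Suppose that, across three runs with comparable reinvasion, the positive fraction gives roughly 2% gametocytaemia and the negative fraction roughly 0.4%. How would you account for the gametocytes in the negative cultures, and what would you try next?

One possibility is that magnetic enrichment and sorting induce commitment. Both fractions receive the same handling, however, so this would not readily explain a fivefold difference. Timing also limits its contribution to the background. Most commitment is established before or during schizogony, leaving little opportunity in cells sorted shortly before rupture. Parasites committing in the following cycle would reinvade around day 2 and yield mostly stage I gametocytes by day 4, which are hard to recognize with Giemsa. Some direct conversion of new rings is possible, but recognizable stage II cells should mainly descend from schizonts that were already committed.

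Physical carry-over is another candidate, since magnets also retain gametocytes. These do not multiply, so at 1% starting parasitaemia they would have to make up roughly 40% of the sorted cells to supply 0.4%. Similarly, missorted positive schizonts would need to form about a fifth of the negative fraction. Neither is likely with a reasonable sort.

Incomplete detection needs no such extreme assumption. A gate set against the parental line identifies cells with detectable GFP, but a committed schizont can fall below it because it is younger, expresses weakly or has not yet matured enough fluorophore. If the reporter is episomal, uneven segregation will also leave some cells with few or no copies.

The best reading is therefore that GFP enriches for sexual commitment about fivefold, while the negative fraction contains committed parasites that the reporter missed, perhaps with a small contribution from later conversion. The positive fraction is suitable for imaging as planned. The most informative next step is to sort negative, dim and bright schizonts from a tighter age window, check their purity, and examine the resulting gametocytes for GFP. Fluorescent gametocytes from negative schizonts would suggest late or subthreshold expression, whereas persistently dark ones would suggest reporter loss or silencing and favour an integrated construct. Adding heparin or N-acetylglucosamine after the first reinvasion would suppress further asexual cycles and give cleaner cultures.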